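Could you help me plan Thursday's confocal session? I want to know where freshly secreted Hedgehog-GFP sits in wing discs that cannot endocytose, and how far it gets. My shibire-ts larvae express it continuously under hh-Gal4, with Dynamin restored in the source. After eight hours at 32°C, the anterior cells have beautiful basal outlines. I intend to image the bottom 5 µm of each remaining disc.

Change the cross first. Your discs held a gradient before the block, so those outlines may reflect old protein or greater total dose. Hedgehog induced together with the block forms apically biased puncta without basal buildup, and your planned stacks would miss much of it.

1. Add Gal80ts and a source marker. Rear at 18°C, then shift to 32°C for eight hours, starting expression and the block together.
2. Include uninduced, unblocked and constitutive controls. Fix quickly, since cooling restores endocytosis.
3. Image the entire depth, including the lumen, at 0.5 µm spacing. Choose display planes from XZ views.
4. Set thresholds that leave uninduced discs nearly empty, starting with a minimum volume of 0.03 µm³.
5. Measure each particle's shortest 3D distance to the source. Compare per-disc medians, 90th percentiles and fractions within 8 µm.
6. Check puncta against phalloidin and Patched before calling any endosomes.

If basal outlines persist, look for leaky expression before the shift. The apical bias is only qualitative, so confirm it in your stacks. Location alone will not establish a route.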